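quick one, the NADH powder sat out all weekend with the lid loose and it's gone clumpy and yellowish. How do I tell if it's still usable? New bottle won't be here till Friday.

Check its absorbance at 260 and 340 nm. Clumping and yellowing mean it has taken up water and probably partly degraded, but it may do until Friday.

Make a nominal 10 mM stock in 10 mM Tris at pH 8.5, dilute it 100-fold, and read it in a quartz cuvette. Good NADH has an A260/A340 ratio of about 2.3. Up to roughly 2.5 is reasonable for routine work, while higher values suggest substantial breakdown. The weight is now unreliable, so calculate concentration from A340, where 100 µM reads 0.622 over 1 cm.

Damp NADH can also form dehydrogenase inhibitors that the ratio misses. Run your usual positive control at the corrected concentration and compare its rate with earlier results. For a coupled assay, check that doubling the coupling enzyme leaves the rate unchanged.

If it passes both tests, freeze single-use aliquots at −80 °C, protected from light. If it fails, or you need publishable kinetic constants, borrow a few milligrams from a neighboring lab. Store the new bottle desiccated at −20 °C and let it warm up before opening.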